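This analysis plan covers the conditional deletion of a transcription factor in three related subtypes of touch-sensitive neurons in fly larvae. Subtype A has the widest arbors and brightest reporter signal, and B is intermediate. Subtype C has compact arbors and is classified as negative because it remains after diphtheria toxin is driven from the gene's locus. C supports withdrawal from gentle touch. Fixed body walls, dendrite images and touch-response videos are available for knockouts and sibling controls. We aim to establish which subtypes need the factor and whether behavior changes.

Subtype C will be analyzed as a potentially affected population. Ablation reduces graded expression to life or death, and a cell may express too weakly to die while still relying on the factor.

1. We will first measure expression, because every prediction depends on it. We will identify C with an independent marker, perform fluorescent in situ hybridization, and calculate each cell's mean intensity minus background. Knockout tissue will establish specificity. If a sensitive assay detects nothing, we will predict no direct effect in C.

2. We will rank the subtypes by measured expression and list the traits that follow that order. If C expresses the factor and arbor size follows the ranking, we predict smaller arbors in all three. The normal size of C is no lower limit. Shifts should be partial, and other traits may be preserved.

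3. We will record each cell's segment and position, compare matched locations, and test whether changes are greatest where control expression is highest. Markers and projection patterns will confirm identity, since a shrunken B cell could resemble C.

4. We will grade withdrawal by its latency, its variability and the response fraction, calculated as withdrawals divided by touches. We predict a weaker response that is still present, which a pass-or-fail score for each larva would miss. Crawling speed will serve as a check on general movement.

5. We will count each subtype per segment to separate altered cells from missing cells.

This reasoning rests on limited evidence from one mouse factor, and sublethal toxin expression is an inferred explanation. We will therefore predict direction only and set sample sizes from a pilot. Because all three subtypes lose the gene, attributing any effect to its loss within C will require a deletion restricted to C.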